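Does a stronger treatment always yield more? Some soil bacteria produce plenty of mutants after a little ultraviolet light, yet hardly any extra after a customary heavy dose. Excessive killing is probably responsible, since only survivors can be counted.

Likewise, a mill that pounds frozen root with a magnetically driven rod can leave coarser powder at top speed than at middling speed, possibly because the strokes are cut short. The mechanisms differ, but both processes have an optimum that is easily overshot.

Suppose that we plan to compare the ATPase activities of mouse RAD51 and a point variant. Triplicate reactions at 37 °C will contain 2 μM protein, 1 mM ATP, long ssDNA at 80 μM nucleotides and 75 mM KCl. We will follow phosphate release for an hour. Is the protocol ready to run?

One activating ingredient is supplied lavishly, with no gentler condition to reveal whether output has already turned downward. DNA corresponds to the ultraviolet dose or milling speed, and at 40 nucleotides per protomer it could depress wild-type turnover enough to hide a defect.

Human RAD51 behaves this way: activity peaks near three nucleotides per protomer, and excess DNA can make wild type resemble a variant nearly twofold slower. The mouse protein might simply plateau, so check first. Titrate both proteins at 0, 1, 2, 3, 4, 6, 10 and 30 nucleotides per protomer. Compare them at their shared optimum, or, if the variant peaks at more DNA, test its binding independently.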